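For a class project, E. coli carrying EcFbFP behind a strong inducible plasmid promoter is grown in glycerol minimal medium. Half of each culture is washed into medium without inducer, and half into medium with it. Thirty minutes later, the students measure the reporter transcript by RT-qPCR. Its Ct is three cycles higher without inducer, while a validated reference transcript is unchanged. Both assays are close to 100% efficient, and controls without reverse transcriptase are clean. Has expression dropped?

**1. What would a hasty dismissal of this result get wrong?**

It would apply a weakness of fluorescence readings to an RNA measurement. When E. coli makes large amounts of EcFbFP or PpFbFP in minimal medium, fluorescence/OD can sink even though transcription holds steady. Protein breakdown is partly to blame, and too little flavin is a possible second cause. Such curves need comparison with YFP or GFP.

**2. Could either process account for the students' observation?**

No. Both act on the protein after it has been made, whereas the students measured its transcript. RT-qPCR does not require the protein to survive or to glow, so neither a second reporter nor a Western blot is called for.

**3. How should they calculate and report the change?**

They should use standard relative quantification. For each sample, ΔCt is the reporter Ct minus the reference Ct. Subtracting the induced ΔCt from the uninduced ΔCt gives ΔΔCt = 3. Relative abundance is 2^(−ΔΔCt), so removing inducer has lowered the transcript to about one-eighth of the induced level.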